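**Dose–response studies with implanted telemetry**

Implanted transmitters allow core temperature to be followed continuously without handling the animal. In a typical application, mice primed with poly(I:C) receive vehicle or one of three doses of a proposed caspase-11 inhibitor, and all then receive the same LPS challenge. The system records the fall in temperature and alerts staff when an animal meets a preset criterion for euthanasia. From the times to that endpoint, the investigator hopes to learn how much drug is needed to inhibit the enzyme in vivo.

Begin by finding an LPS dose that drives primed *Tlr4*−/− mice to the endpoint. Although priming supplies caspase-11 independently of TLR4, terminal shock after a moderate challenge can still depend on the receptor. A TLR4 antagonist could then yield a smooth, convincing dose–response curve, and finer temperature measurements would not expose it. The customary challenge of about 10 mg/kg, favored because most *Casp11*−/− mice recover, invites this error.

For the calibration, use implanted wild-type, *Tlr4*−/− and *Casp11*−/− animals. Inject poly(I:C) at 10 mg/kg, wait seven hours, and inject ultrapure *E. coli* O111:B4 LPS at doses bracketing 25 mg/kg, both intraperitoneally. The diluent should be PBS, as insulin-containing Opti-MEM promotes a hypoglycemic shock dependent on TLR4 and complement. Select the smallest dose that reliably overcomes the *Tlr4*−/− animals, verify that *Casp11*−/− animals still do better, and accept the narrow margin. Where no such dose exists, this endpoint cannot single out caspase-11.

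Keep recording for more than 48 hours. Loss of TLR4 can stretch a one-day course to two, which resembles protection on a truncated trace.

The expected plateau for a selective drug is no higher than the survival of concurrent *Casp11*−/− mice, often about one in four. Separating that from zero at 80% power requires some 25–30 animals per group, so base group sizes on a log-rank analysis of the calibration times.

Next, run the drug series, vehicle and any inactive analog in both wild-type and *Tlr4*−/− mice. Because TLR4 accelerates shock even at the higher challenge, benefit must persist in its absence. Binding or enzyme measurements are then needed to distinguish caspase-11 from later steps such as gasdermin D.

The 25 mg/kg guide has limited support and must be checked for each colony and LPS lot. It does not extend to unprimed animals, LPS priming or live infection.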